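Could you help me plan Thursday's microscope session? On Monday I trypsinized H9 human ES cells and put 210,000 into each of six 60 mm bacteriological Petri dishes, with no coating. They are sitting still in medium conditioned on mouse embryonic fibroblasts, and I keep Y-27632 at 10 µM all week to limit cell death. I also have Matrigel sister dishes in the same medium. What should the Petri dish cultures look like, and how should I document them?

Focus on the plastic itself, where you should find mostly separate, attached cells with compact bodies and large nuclei. Searching the medium for spheres could make a healthy culture seem empty.

Besides aiding survival, Y-27632 blocks the ROCK signal that keeps myosin II active at junctions. With conditioned medium and your sparse seeding, cells stick to bare polystyrene and keep self-renewing apart. In mTeSR they would fail to stick, while your Matrigel sisters should retain colonies at this dose.

On Thursday, photograph both sets, then fix some dishes and stain for Oct3/4 and E-cadherin. Report the fraction of Oct3/4-positive cells showing a line of E-cadherin at a shared border. Score about 50–100 cells in five or more areas, and complete three independent experiments. That comparison matters because the evidence comes from a single laboratory.

Split the remainder by Friday, before clusters build up. Before calling them pluripotent, confirm Nanog, differentiation into all three germ layers and colony recovery on inhibitor-free Matrigel.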